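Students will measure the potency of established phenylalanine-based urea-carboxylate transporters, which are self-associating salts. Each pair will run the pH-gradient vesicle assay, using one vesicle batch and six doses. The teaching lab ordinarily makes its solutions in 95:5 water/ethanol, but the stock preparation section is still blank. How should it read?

These molecules assemble with one another, and they wait in a stock before meeting the membrane. Activity can then depend on delivery. In chloride-electrode assays, some such salts transport from DMSO yet appear inactive from plain water, for unknown reasons. Labs report mixed results, so an untested pairing of solvent and assay needs checking against DMSO.

A false negative, however, requires a stock that delivers poorly in the chosen assay. These phenylalanine salts have similar pH-gradient potency from water/ethanol and DMSO, despite aggregating in the former. Your usual solvent will serve.

1. Prepare the stocks in 95:5 water/ethanol.
2. Vary the dose by volume, with matched blanks.
3. Report stock solvent and concentration with each potency.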